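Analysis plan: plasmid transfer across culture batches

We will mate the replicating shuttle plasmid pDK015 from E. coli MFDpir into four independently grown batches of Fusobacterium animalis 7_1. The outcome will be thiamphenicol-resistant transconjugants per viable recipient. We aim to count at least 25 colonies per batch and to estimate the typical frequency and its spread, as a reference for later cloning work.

**Cell numbers.** Untreated recipients yield 10^-8 to 10^-7 transconjugants each, so conventional small matings would return mostly zeros and ones. Input will be the target count divided by the lower frequency, or 2.5 × 10^9 recipients per batch.

**Pretreatment.** In this system, ethanol raises transconjugants per recipient approximately fourfold, and it will be used throughout. Heat shock will be omitted because 15 minutes at 42°C confers no significant advantage. Harvested recipients will spend 15 minutes in 12% (vol/vol) ethanol and will be washed before meeting the donor. Mating will run anaerobically for 18–20 hours on Columbia agar containing hemin, menadione and 300 µM diaminopimelic acid (DAP).

**Counting.** A small aliquot of each resuspended mating will be diluted for viable recipient counts. All the remainder will be selected on 5 µg/mL thiamphenicol without DAP.

**Reporting.** Loss of recipients to ethanol could raise the ratio without adding colonies, so both counts will accompany each frequency. We will report the median and range across the four batches as the reference for ethanol-treated 7_1.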